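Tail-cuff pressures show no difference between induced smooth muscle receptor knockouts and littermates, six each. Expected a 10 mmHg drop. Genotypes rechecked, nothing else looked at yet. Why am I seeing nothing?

Most likely the experiment is too small to see 10 mmHg by tail cuff. With a typical between-animal SD of about 10 mmHg, six per group gives you only about a one in three chance of detecting a real drop of that size. These are the explanations I would consider, in order.

1. The measurement is too noisy. You would need about 17 per group for 80% power at that SD, and restraint and warming can mask a resting difference. Train the mice for five days, then average 15 to 20 cycles daily over three to five days, blinded and at the same hour. In the next cohort, measure before and after induction so each mouse is its own control.

2. Deletion is incomplete. Genotyping shows that the alleles are present, but not that they recombined in vessels. Run a recombination PCR and receptor qPCR on mesenteric arteries as well as aorta, since resistance vessels set pressure. A usual induction is 1 mg tamoxifen daily for five days, followed by at least two weeks of waiting. If you use the original Myh11-CreERT2, it is Y-linked, so check that your controls are sex-matched.

3. The mice have compensated. The kidneys and sympathetic system can normalize pressure despite a real vascular defect. Higher heart rate or plasma renin would suggest this. Measure earlier after induction, or challenge with low salt or angiotensin II, whichever suits the receptor.

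Today, calculate the 95% confidence interval for your difference. If it includes a 10 mmHg drop, the result is simply inconclusive. Then check deletion in two or three mice per group, ideally spare induced ones, and test the receptor's agonist on their arteries by myography. A preserved response points to failed deletion or another receptor subtype. If the response is gone, move to telemetry with about eight per group, which will also catch a difference confined to the active night phase.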